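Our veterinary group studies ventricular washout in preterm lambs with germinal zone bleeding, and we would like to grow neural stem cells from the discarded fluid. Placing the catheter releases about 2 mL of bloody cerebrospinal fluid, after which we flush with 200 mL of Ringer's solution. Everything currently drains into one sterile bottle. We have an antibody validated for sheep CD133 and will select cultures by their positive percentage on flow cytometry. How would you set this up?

Change the collection first, so that the initial 2 mL never reaches the bottle. In preterm human infants, fluid taken ahead of irrigation gives cultures roughly two to three times as rich in CD133 as the washings do, and that gap is present after several passages. Your shared bottle could therefore lower purity in a way that expansion will not repair. The human evidence is slim, and you will need to test whether it carries over to sheep.

Gently aspirate the standing fluid into its own syringe before flushing, and treat this as your main sample. Collect the flush separately for comparison.

Spin each at 370 × g for 10 minutes and plate in separate Matrigel-coated wells. Start with the human medium, which is DMEM/F12 plus N2, B27, nonessential amino acids, antibiotics, heparin (2 µg/mL), EGF (20 ng/mL), FGF2 (20 ng/mL) and LIF (10 ng/mL). Try several starting densities if cell numbers allow.

At passage 3, stain both cultures from each lamb together. Check SOX2 and nestin too, to support their neural identity.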